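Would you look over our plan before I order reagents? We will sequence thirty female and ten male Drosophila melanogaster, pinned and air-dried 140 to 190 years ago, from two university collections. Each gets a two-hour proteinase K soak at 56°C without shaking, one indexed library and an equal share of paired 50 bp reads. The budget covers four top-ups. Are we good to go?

One assumption in there is that large and small specimens will have lasted equally well. When air does the preserving, a small body may be safely dry while a larger one is still breaking down inside, and decades of careful curation won't erase the difference.

Three quarters of your flies belong to the larger sex. Four top-ups could fall well short, leaving you to drop irreplaceable specimens or to mistake missed heterozygotes for low diversity.

Keep the soak and the read length, but change the budget. In these little flies, the state of the tissue seems to count for more than its weight. Expect weak libraries mainly from females, whereas a 1 mg male can still give a good genome. Allowing one third to one half of females and a tenth of males, you need 11 to 16 top-ups. For material this old, take the upper figure, and know that it could be exceeded. Swap in males if you can, bearing in mind that each gives one X at half depth.

The drying account is a hypothesis, and other labs don't all see the difference, so begin with shallow sequencing. Compare the sexes within each collection, and reallocate using insert length, mapped fraction and duplication. After the full run, top up anything below 10× depth or 80% breadth that still has unique molecules. For genomes that stay weak, call only the most frequent base at each site and count one allele.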